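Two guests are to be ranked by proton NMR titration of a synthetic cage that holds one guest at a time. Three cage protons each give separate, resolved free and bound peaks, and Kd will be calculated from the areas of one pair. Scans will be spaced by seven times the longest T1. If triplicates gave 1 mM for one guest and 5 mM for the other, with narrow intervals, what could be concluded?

Incomplete relaxation is the customary objection to peak areas, but the long delay disposes of it.

More interesting is the reliance on one reporter among several. When an estimate depends on which reporter is chosen, repeating that choice produces unjustified confidence. This happens in fast-exchange titrations, where Kd must be inferred from the path of one averaged peak. Small or nearly linear shifts can give extreme values, and changing protons can reverse a ranking.

That difficulty requires a shift curve to be fitted, and here there is none. Separate free and bound peaks mean that exchange is slow. Their areas count empty and occupied cages directly, and every cage carries all three protons, so each pair must give the same ratio within integration error.

The ordinary conclusion therefore holds: the first guest binds about five times more tightly under these conditions. Report both constants from the chosen peaks, with their replicate intervals.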